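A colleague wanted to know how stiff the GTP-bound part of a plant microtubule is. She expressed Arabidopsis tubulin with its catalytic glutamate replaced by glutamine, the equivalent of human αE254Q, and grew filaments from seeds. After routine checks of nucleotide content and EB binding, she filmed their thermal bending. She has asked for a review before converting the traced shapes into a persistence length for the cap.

A substitution in tubulin is repeated at every dimer, and the lattice probably amplifies even a slight perturbation. With human protein, pure Q retains GTP and binds EB3 evenly, yet assembles too quickly, curves and often has 12 protofilaments. A thinner tube bends more easily, so her movies could report the mechanics of the mutation.

She should interrupt the repetition by making the asparagine mutant, N, the main ingredient. A sensible start is 2 µM Q plus 8 µM N with 1 mM GTP. This recipe was established for human α1B/βIII, so plant tubulin needs its own titration. She should cover 5–30% Q at constant total protein, alongside both pure mutants and matching wild type. A saturating exponential fitted to plus-end speed will locate the fraction that matches wild type, where filaments must also be straight and evenly decorated.

Because stiffness is her unknown, she should validate on nucleation, subunit addition rate and protofilament number. She can then repeat the bending movies and report the value as that of a mimic.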